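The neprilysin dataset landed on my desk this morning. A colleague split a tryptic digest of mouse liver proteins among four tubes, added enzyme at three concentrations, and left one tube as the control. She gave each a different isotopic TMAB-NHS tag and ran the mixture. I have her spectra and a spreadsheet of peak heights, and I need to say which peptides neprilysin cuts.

I cannot count every shrinking peak as cleavage. Impurities in these tags can iodinate Tyr and His or cyanylate Cys, causing losses that differ by channel regardless of neprilysin. I'll search for iodination (+125.897 and +251.793 Da) and cyanylation (+24.995 Da). Whatever turns up, I'll leave all peptides bearing those residues out of the quantification. Their unmodified forms go too, since that is where the signal is lost. Only the remainder, perhaps half, gets scored as 1 − enzyme/control and checked against dose. My summary will list those three residues as untested.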